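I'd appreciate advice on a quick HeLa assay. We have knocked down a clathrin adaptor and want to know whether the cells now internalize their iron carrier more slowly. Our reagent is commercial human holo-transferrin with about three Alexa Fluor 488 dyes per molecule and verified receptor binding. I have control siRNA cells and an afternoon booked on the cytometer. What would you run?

Most people would start with a fluorescent uptake pulse, and you should too. Rescue of iron-starved cells becomes necessary when a carrier such as ferritin packs thousands of iron atoms behind a few possibly obstructive tags. Yours has three dyes for two iron atoms and binds its receptor, so uptake should be easy to see.

Serum-starve for 30 minutes, pulse for five minutes at 37°C, chill, and acid-wash away surface label. Subtract the signal of cells kept on ice, then compare median fluorescence, normalized to surface binding in parallel samples.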